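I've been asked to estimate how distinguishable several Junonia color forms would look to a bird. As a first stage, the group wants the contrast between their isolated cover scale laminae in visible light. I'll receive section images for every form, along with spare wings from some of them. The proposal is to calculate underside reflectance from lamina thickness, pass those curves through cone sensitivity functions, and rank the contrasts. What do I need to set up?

First I need real underside spectra from the spare wings to compare with the calculated ones. Junonia cover scales can show peaks and troughs roughly 60 nm redder than sectioned thickness implies, equivalent to about 20 nm of extra lamina. A shift that large changes how strongly each cone is stimulated and could reorder my contrasts. Results aren't the same in every lab, so I must find out what happens in ours.

I'll pick several uniform patches of different hues and set some aside for testing. I'll measure a known film on both the spectrometer and the imaging microscope, and fix any error there before continuing.

For sections, I'll tilt the stage until the visible face of the lamina flips from upper to lower, then take at least twelve readings across at least three scales per patch. I'll model a film of index 1.56 in air, averaged over those readings and over our illumination cone, 0–30° for a numerical aperture of 0.5. These are serviceable procedures, without being demonstrably the best. The supplied images need to have been prepared and measured in the same way for my comparison to apply to them.

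Next I'll subtract predicted from measured mean peak and trough positions. If the differences are small and straddle zero, the model stays as it is. If they keep the same sign, even with overlapping error bands, I'll fit a wavelength offset to our data. I won't simply add 60 nm. An offset is only a first attempt with unproven accuracy, and it won't reveal the true thickness, so I'll list both thickness estimates if they conflict.

I also can't assume that a correction carries into the ultraviolet, which birds can see, so I'll label these as visible-range contrasts. The vision model will get measured spectra wherever I have them. Elsewhere it will get corrected curves only if the correction improves agreement on the patches I set aside.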